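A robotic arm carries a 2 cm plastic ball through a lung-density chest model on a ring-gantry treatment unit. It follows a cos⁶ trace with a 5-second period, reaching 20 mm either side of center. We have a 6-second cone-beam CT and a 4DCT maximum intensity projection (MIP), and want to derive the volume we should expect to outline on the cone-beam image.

Predict about 1.2 times the static volume, and measure the true envelope with a 60-second scan.

With diameter d and amplitude A, the ball occupies V = πd³/6 = 4.2 cc and sweeps V + πd²A/2 = 16.8 cc, which the MIP approaches. However, cos⁶ motion lingers at exhale. Other positions enter few projections and reconstruct too faintly to outline. The loss is abrupt: expect the whole envelope through 10 mm amplitude, but only about 5 cc from 15 mm. These limits are empirical, so sweep the amplitude on your unit.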